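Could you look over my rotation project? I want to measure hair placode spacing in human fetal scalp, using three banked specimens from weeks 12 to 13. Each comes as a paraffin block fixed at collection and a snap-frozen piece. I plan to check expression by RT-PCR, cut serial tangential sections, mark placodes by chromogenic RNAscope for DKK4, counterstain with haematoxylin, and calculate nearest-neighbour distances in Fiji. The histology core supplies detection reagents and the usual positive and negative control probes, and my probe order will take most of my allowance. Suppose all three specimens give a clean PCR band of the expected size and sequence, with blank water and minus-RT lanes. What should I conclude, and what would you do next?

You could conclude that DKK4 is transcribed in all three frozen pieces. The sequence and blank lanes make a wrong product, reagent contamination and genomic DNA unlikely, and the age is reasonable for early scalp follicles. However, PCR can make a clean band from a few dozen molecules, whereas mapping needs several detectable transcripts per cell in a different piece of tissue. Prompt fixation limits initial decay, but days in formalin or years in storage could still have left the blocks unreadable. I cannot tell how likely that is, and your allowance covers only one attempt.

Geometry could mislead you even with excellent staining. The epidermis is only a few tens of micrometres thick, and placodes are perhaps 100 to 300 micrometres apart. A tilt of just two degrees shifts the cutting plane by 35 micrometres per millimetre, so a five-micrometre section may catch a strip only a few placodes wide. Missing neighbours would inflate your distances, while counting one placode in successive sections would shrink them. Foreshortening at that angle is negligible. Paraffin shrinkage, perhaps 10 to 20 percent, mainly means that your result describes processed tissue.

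Even a well preserved, well cut block needs enough target in each placode. Would anything in your plan show that before the money is spent? The control probes would not, the band could reflect trace expression, and DKK4 owes its standing largely to the mouse. That justifies checking the marker, though it cannot predict the outcome. What has been found experimentally in human fetal skin, on a still narrow base of evidence, is that uncultured placodes tend to show no DKK4 signal above background, whereas EDAR, FGF20 and SHH mark them well.

I would therefore plan on an EDAR probe. First confirm the choice in public human fetal skin expression data, comparing raw counts and the share of placode cells positive for EDAR and DKK4. Then have the core run its control probes on one sparingly cut pair of sections per block. Stain the blocks that pass, align the serial images so that each placode has one coordinate, and measure spacing away from the edges.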